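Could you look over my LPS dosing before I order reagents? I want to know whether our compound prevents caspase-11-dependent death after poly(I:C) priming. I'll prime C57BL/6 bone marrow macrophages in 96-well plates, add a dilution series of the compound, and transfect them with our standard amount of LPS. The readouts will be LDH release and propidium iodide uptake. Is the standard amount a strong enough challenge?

Yes, it is. Challenge strength becomes a concern when the survival of primed mice is used to claim caspase-11 inhibition. Those animals need TLR4 to die at lower LPS doses, so blocking that receptor can save them. You are transfecting primed macrophages, which puts LPS in the cytosol, and their pyroptosis does not need TLR4.

Prime all the wells alike and add the compound afterward, as you propose, keeping the solvent concentration constant. Include vehicle, an inactive analog if you have one, transfection reagent alone and LPS without reagent. Add compound-only wells to reveal toxicity, and use *Casp11*−/− macrophages to confirm that the death you measure depends on caspase-11.

For LDH, subtract the untreated background from both the sample and a fully lysed control, then divide the first by the second. Plot that fraction against compound concentration and compare it with dye uptake. Naming caspase-11 as the direct target will also take a binding or enzyme assay. Order your usual LPS and run the plates at the standard amount.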